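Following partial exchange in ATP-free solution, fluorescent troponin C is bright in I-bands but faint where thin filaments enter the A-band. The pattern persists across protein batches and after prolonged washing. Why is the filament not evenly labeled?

Most likely because partial exchange in rigor favors sites outside filament overlap. Without ATP, myosin heads bind actin in the overlap zone, and incoming protein probably reaches its sites more easily in the less crowded I-band. Bound heads also shift the thin filament toward its activated state, which can hold native troponin C more tightly, and your labeled protein can only bind where the native one has left. Washing or changing batches would not alter either effect.

The bias varies between preparations and its cause is not settled, so test it in yours. Exchange in relaxing solution with about 5 mM MgATP and 5 to 10 mM EGTA, alongside your usual condition. Exchange may be slower with magnesium present, but it should be more even if bound heads are responsible. You can also stretch the sample while relaxed, before inducing rigor, and the bright zone should widen with the I-band.

If access is limiting, longer incubation or thinner preparations may help fill in the overlap zone. A phalloidin counterstain will show where the filaments end, so you don't mistake the H-zone for poor labeling.

If you need uniform labeling, extract native troponin C thoroughly with EDTA or CDTA at low ionic strength, then reconstitute in relaxing solution. Mix labeled with unlabeled protein to set the fraction, and confirm recovery by gel and calcium-activated force. Meanwhile, bear in mind that your current signal mostly reports on troponin outside the overlap zone. To compare conformation between zones, use a readout normalized for brightness, such as polarization.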